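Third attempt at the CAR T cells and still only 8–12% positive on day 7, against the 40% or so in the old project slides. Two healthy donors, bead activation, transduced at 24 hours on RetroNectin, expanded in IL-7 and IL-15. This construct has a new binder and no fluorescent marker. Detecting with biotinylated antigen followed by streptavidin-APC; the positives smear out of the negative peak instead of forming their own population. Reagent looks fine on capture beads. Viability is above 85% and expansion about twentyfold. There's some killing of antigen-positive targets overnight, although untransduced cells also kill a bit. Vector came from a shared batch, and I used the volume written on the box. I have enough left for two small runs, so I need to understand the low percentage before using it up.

My best bet is that you're undercounting, because a smear suggests dim staining or low expression with the new binder. Capture beads don't establish sensitivity on cells, and that killing is inconclusive.

Test your existing cells first, alongside untransduced controls. Titrate the antigen, stain separately with an anti-linker antibody matching your construct (G4S or Whitlow), and measure vector copy number by ddPCR. True 40% transduction should give at least 0.4 to 0.5 copies per cell.

- If linker staining is much higher, detection is the problem. Use that stain or preformed antigen tetramers.
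- If copies are around 0.1, transduction is poor. Titrate one remaining aliquot on activated T cells, spinning onto RetroNectin, since the box volume may not suit this batch.
- If copies are adequate but both stains are dim, suspect poor surface expression. Stain permeabilised cells for retained CAR before redesigning.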